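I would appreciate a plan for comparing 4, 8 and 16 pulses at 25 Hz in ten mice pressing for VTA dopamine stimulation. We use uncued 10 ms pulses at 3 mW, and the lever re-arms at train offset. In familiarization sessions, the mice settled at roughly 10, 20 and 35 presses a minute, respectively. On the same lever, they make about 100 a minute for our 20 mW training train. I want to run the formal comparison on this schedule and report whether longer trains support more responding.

Your schedule is suitable. Immediate re-arming causes trouble when even modest trains push mice to their top pressing speed, so that different rewards yield the same rate. That is when a lockout of about 1 s can help. Your mice can make about 100 presses a minute, and your strongest test train draws only about a third of that. They have ample room to show differences, so compare the rates directly.

1. Keep power, frequency, pulse width and re-arming as they are. Measure light output before each session, and continue without cues.
2. Confirm that each mouse's rate is stable across several days before collecting the formal data.
3. Test one train length per session, with equal session durations. Counterbalance the order across mice and repeat each condition.
4. Timestamp every press, marking those made during stimulation as unrewarded. Choose an analysis window in advance, such as the final five minutes, so that rates have time to settle.
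5. Square-root the counts and average the repeats within each mouse and condition. Run a repeated-measures analysis with train length as the factor, then report paired differences with confidence intervals. The mouse is the unit of analysis.
6. Repeat the comparison without presses made during stimulation, since longer trains leave more time for them.
7. Document availability. Duration is (pulses − 1)/frequency + pulse width, so your longest train lasts 0.61 s. Five minutes allows about 300/0.61, or 490 trains, well above the roughly 175 presses you expect. The shorter trains are even less restricted.

Behavior on these schedules differs among labs, so verify the margin in your own records by plotting each mouse's test rates beside its training rate. Include that plot in the report, and state your conclusion for the power and frequency you tested.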